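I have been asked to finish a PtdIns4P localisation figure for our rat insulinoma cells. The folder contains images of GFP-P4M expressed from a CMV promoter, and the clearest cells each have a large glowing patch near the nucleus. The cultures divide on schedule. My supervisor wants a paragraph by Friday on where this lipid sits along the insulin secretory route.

Before describing that patch, I need to know whether it exists without the sensor. P4M binds very tightly, and the clearest cells probably make the most of it. In Toxoplasma, heavy expression gathers granule cargo into a clump of undersized vesicles that passes for the Golgi, although the parasites grow well. I cannot assume that insulin granules respond likewise, but healthy cultures will not settle it.

What matters most is an insulin and proinsulin stain alongside untransfected cells, because cargo is visible with or without the sensor. I will hide the GFP channel and call each cell's granules dispersed, clustered or absent. Proinsulin normally concentrates near the Golgi, so I am looking for a departure from the untransfected pattern. Non-binding P4M K568A will control for protein expression, and a trans-Golgi marker will place the patch.

Then I will sort cells by total GFP and map only those brightness ranges with undisturbed cargo. I should also try GOLPH3, which binds more weakly, under the same test. If cargo piles up only with bright P4M, Friday's paragraph will attribute that pile to the sensor.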